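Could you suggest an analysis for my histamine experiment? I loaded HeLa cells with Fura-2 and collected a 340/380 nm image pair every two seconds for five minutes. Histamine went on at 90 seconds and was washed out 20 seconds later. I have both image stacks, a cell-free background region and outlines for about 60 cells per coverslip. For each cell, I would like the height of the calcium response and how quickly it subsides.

Plan to remove baseline drift before you measure anything. Taking the ratio and subtracting a resting value seems sufficient, but the 340 and 380 signals can fade at different rates, moving the ratio within minutes. A falling ratio shrinks peaks and speeds apparent recovery, and a rising one does the reverse.

1. Align the stacks, subtract each channel's background and calculate every cell's ratio, R(t). Also average the ratio over the cell-covered area to get a quiet trace.

2. Fit D(t) = a·exp(−bt) to that average, using only the 45 or so pairs before histamine. Let b be positive or negative. Keep the final frames out of this fit, because calcium is often still raised there and you would remove part of the response.

3. Extend D over all five minutes and calculate Rc(t) = R(t)·D(0)/D(t) for each cell. You divide because unequal fading multiplies the ratio.

4. Now average each cell's corrected pre-histamine values, rejecting any beyond two standard deviations, and subtract this baseline.

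5. Read the peak A at time tp and fit the decline with A·exp[−(t − tp)/τ]. Report A, the rate constant 1/τ and the initial recovery rate A/τ in ratio units per second. Inspect the residuals. A plateau may need an added constant, but that does not replace step 3.

Corrected baselines should be level, and any cells that ignored histamine should stay level to the last frame. Repeat the calculation at both ends of the uncertainty in b to see how far A and τ move, and distrust long decays in dim or weakly responding cells.

If the drift projected over five minutes is negligible beside your smallest response, you can skip the correction. If a coverslip was spontaneously active before histamine, its extrapolation is unreliable.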